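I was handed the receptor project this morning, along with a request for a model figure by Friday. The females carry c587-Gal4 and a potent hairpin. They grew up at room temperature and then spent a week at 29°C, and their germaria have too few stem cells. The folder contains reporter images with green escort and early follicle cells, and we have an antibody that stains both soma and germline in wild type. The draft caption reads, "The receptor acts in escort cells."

I can't support that caption yet, because I expect the cap cells to have lost receptor too. A little Gal4 may silence a gene without producing visible GFP, and c587 is active in larval somatic precursors. Even rearing at 18°C and shifting only adults wouldn't reliably protect them.

My provisional drawing will therefore show escort cells strongly depleted, early follicle cells depleted, cap cells reduced or blank, and germ cells intact. I'll mark the terminal filament as presumably intact but unchecked.

That expectation rests on only a few proteins, so I need to stain ours, both before warming and after the full week. I'll find cap cells by PZ1444, shape and position, then divide their background-subtracted signal by that of control cap cells. Each other cell type gets the same treatment, with germ cells as my staining reference. A second hairpin will check the pattern.

If cap cells are down, I'll write, "The receptor is required in somatic cells of the germarium." Singling out escort cells would take a narrower driver or targeted rescue, verified with the antibody.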